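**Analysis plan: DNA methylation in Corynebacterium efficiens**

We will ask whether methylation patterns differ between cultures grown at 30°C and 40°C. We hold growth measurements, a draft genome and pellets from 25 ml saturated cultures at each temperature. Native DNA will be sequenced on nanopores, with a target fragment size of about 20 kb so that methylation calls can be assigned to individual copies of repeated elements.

**Extraction.** We will pilot a *C. glutamicum* procedure that can deliver this length, whereas physical lysis of that species risks 2–8 kb fragments and detergents alone are ineffective. It uses Zymolyase, whose yeast glucan target is absent but whose accompanying protease may weaken the envelope.

Each pellet will receive 30 units of Zymolyase 100T in 2 ml of 5 mM DTT, 250 mM NaCl, 2 mM EDTA, 2% (w/v) SDS, 2% (v/v) Triton X-100, 2% (v/v) Tween-80 and 1 mg/ml RNase A. Incubation at 50°C (30 minutes) and then 37°C (3 hours) will precede gentle phenol:chloroform:isoamyl alcohol extraction and isopropanol precipitation.

**Acceptance.** Evidence is limited and does not cover our species. Spare pellets from both temperatures will therefore be processed with and without enzyme. We will proceed only if fluorometry shows sufficient DNA and pulsed-field sizing shows approximately 20 kb.

**Analysis.** Because long input does not ensure long reads, we will report both lengths. Comparisons within repeats will use only reads anchored in unique flanking sequence.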